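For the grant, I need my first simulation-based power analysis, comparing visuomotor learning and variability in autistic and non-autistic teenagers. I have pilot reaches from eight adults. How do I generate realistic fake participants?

Generate each participant from a noisy state-space learning model, using your adults for starting values and published adolescent studies for the spread. Eight adults can't tell you the group difference, so set that to the smallest effect that would matter.

1. Fit the model to each pilot participant. On each trial, hand angle is x plus motor noise, and error is hand angle plus the rotation. The next x is A times x, minus B times error, plus planning noise. Rough starting values are 0.95 to 0.99 for retention A, 0.1 to 0.3 for learning rate B, 2° to 4° for motor noise SD and under 1° for baseline planning noise SD. Planning noise appears to rise during early learning, and holding it constant can misattribute that rise to motor noise. So also fit and simulate a version that splits x into slow and fast states, with planning variances s² and s² + (κ × fast state)², estimating s and κ.

2. Draw each fake participant's parameters from normal distributions, using logit scales for A and B and log scales for the noise parameters so values stay sensible. Try between-person SDs of 1, 1.5 and 2 times the pilot's, since teenagers may vary more, particularly in the autistic group.

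3. Add group differences in learning rate and motor noise separately, perhaps 10%, 20% and 30%.

4. Simulate your exact trial schedule, including occasional lapses and around 10% to 20% participant loss. Plot fake and real learning curves together to check that they look alike. Compare residual variance and lag-one autocovariance in moving 21-trial windows too: after an abrupt rotation, extra planning noise raises both, while extra motor noise lowers autocovariance. Recheck in teenagers, who may differ.

5. Run your planned analysis on 1,000 datasets per scenario, at perhaps 20 to 100 people per group. Power is the proportion that detect the effect, after correcting for your two primary outcomes. Always refit the simulated reaches, because testing the generating parameters ignores estimation error and inflates power.

6. Repeat with no group difference to confirm that false positives match your alpha, and check that a noise difference alone doesn't appear as a learning difference, or vice versa.

If the parameters recover poorly, add trials or use simpler outcomes, such as early adaptation and baseline SD. In the grant, show power curves, choose a sample giving 80% to 90% power under a conservative scenario, and propose a blinded variance check once the first teenagers are tested.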